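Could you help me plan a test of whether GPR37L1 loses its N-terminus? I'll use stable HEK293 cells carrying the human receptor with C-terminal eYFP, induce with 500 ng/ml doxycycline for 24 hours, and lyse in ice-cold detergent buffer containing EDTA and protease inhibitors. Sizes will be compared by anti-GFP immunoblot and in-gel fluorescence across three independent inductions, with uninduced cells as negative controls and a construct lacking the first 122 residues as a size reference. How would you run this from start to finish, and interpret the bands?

I start from the fact that standard SDS-PAGE suits soluble proteins that tolerate boiling and migrate by mass. This receptor can aggregate when heated, and eYFP must stay folded to fluoresce. Gentle denaturation handles both, while the truncated reference shares the fusion's anomalous migration.

Could a smaller band just be less glycosylated receptor? That shift could rival the roughly 10 to 13 kDa expected from cleavage, so I would include deglycosylation. I also wonder whether overexpression causes the cutting. It could alter the proportion, but overload more typically gives immature receptor, aggregates or free eYFP than a discrete fragment matching the reference. It limits extrapolation to tissue without undermining this test.

I would induce both constructs for 24 hours alongside uninduced cells, wash in cold PBS, solubilise in your buffer for about 30 minutes at 4°C, and clarify. I would treat an aliquot with PNGase F without boiling, warm samples in reducing SDS buffer at 37°C for 15 minutes, and load roughly 20 µg per lane. Then I would scan the unfixed gel for eYFP, transfer, probe with anti-GFP, and quantify each form's share across the three inductions.

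By sequence, I expect roughly 80 kDa for full-length fusion, plus glycans, and 67 kDa for the reference, though both may run faster. An induction-dependent band near the reference, seen by both methods and still distinct from full-length after deglycosylation, supports N-terminal loss because the C-terminal tag remains. It locates the cut only approximately. A band near 27 kDa is free eYFP.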